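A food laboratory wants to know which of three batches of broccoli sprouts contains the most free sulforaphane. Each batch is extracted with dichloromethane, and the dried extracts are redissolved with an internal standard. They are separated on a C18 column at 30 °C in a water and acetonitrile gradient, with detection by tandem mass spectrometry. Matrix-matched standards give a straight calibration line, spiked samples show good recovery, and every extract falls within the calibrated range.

Sulforaphane needs special care in gas chromatography, where minutes in a hot column can decompose it. The loss appears as a broad hump just before its peak, and the remedy is to hold the oven at 150 °C until it elutes. Here, however, the separation takes place in liquid at 30 °C, so that cause is absent and ordinary calibration is right. Divide each sulforaphane area by the internal standard area, read the concentration from the line, and correct for extract volume, dilution and sample mass. Then compare the batches.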